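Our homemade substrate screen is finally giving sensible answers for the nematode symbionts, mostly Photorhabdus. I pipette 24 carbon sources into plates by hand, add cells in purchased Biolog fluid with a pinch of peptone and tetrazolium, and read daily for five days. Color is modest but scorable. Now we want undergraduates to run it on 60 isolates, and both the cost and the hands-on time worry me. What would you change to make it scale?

The biggest saving will come from making all the plates in one batch. Put filter-sterilized substrates at twice their final concentration in a deep-well block, and dispense 50 µL per well with a multichannel pipette. Seal the plates and freeze them, ideally at -80°C, so students only thaw one, spin it briefly and add 50 µL of cells in double-strength medium. Giving each isolate four columns fits 24 substrates plus no-carbon and positive controls, with three isolates per plate. Two independent runs of 60 isolates then take 40 plates, and I'd make 50 to cover mistakes and a reference strain.

Next, try replacing the purchased fluid, which is probably your main consumable cost. If it's IF-0a, it can also inhibit Photorhabdus, so switching may strengthen your color, though that may not hold for every isolate. Compare it with ammonium-free M9 (final concentrations 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, pH 6.8), using four to six varied isolates and including a frozen plate. Keep the dye and cell density unchanged, and keep the peptone, since Photorhabdus may not use inorganic nitrogen. Turn the pinch into a measured addition from one stock, testing 0.01, 0.025 and 0.05% in both fluids for the best contrast with the blank. If the homemade base performs worse, keep buying the fluid, since the whole screen needs only about 500 mL of final mixture.

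Use your existing time courses to cut the readings to a baseline and two later points, probably days 3 and 5, or earlier if color develops faster in M9. The baseline helps account for Photorhabdus pigment. Read at the wavelength you use now and subtract each isolate's no-carbon value, or use a flatbed scanner if reader access is limited. Keep plates in a humid, dark box at 28°C, because edge evaporation over five days can swamp modest color.

Student inocula will probably be your largest source of variation, so fix the culture age and density, and have different students do the two runs. Have them streak each isolate on NBTA as well, since a switch between primary and secondary forms can change the profile. Before handing out strains, check for P. asymbiotica or other clinically associated isolates, which need BSL-2 handling.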